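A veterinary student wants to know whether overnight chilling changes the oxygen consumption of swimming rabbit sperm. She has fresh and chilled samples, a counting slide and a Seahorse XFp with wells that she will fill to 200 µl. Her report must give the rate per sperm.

Must she attach the cells to get a signal?

No, but a sparse suspension gives little signal because only 2 µl is measured. She should titrate around eight million per well, a mouse loading that needs verifying in rabbits.

Won't so many sperm run out of oxygen?

At this density, mixing restores oxygen between readings of mouse sperm. She should confirm full rebounds and steady rates in her own traces.

Which cell number belongs in the denominator?

She should use the post-run concentration in sperm per µl, multiplied by 2 µl. The whole well's total would understate rates about 100-fold.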